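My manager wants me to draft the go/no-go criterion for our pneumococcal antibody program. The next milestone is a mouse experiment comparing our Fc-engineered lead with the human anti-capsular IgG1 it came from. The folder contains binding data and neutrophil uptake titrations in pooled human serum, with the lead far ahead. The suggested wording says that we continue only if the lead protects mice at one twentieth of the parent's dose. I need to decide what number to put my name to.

Curves like these arise when bound antibody activates human complement, which coats bacteria for neutrophils to ingest. The gap therefore reflects the serum as well as the Fc. With mouse complement, a feeble-looking parent can drive uptake and protect, so a twentyfold requirement could sink a lead that remains promising for patients.

Before signing, I want both antibodies titrated twofold from 8 µg/mL with human neutrophils in 2.5% serum from our recipient strain, which should be enough. I will pair that with 2.5% human serum depleted of IgG and IgM. Both need no-antibody, irrelevant IgG1, and heat-inactivated controls (56°C, 30 minutes) for each candidate. Working from raw fluorescence, I will divide parent concentration by lead concentration at matching uptake in each serum.

If the mouse ratio is smaller, I will budget for a modest animal effect. The supporting evidence is slim, so neither ratio becomes a dose target. I will propose better bacteremia and survival outcomes at equal doses, analyzed by sex, with a triple-dose parent arm to gauge the gap. Clinical promise will rest on the human curves.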